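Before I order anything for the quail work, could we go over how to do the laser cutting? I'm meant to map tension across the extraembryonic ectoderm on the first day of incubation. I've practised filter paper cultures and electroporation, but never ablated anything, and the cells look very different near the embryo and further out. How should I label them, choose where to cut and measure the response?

I would label membranes and nuclei, make short line cuts at defined distances from the embryo, and compare initial recoil speeds. First confirm that your facility has a pulsed 355 nm or femtosecond infrared laser and a heated stage, since the microscope determines your mounting.

Electroporated membrane GFP, with H2B-RFP for nuclei, works with your existing skills, but is mosaic and needs roughly three to six hours to appear. For the earliest stages or even coverage, transgenic quail with fluorescent membranes are better. A membrane dye such as CellMask is a quick alternative, though it penetrates the vitelline membrane unreliably, so trial it first.

Use your filter paper cultures on thin agar albumen at 37 to 38°C, humidified, with the ectoderm facing the objective. Imaging through yolky endoderm is difficult. Keep the vitelline membrane taut and the blastoderm edge attached, because its outward crawling contributes to tension. Check that a 20x or 40x water objective has enough working distance.

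Sample the inner, middle and outer area opaca, treating the migrating edge separately. Record stage and fractional distance from the area pellucida boundary to the edge. Make radial and circumferential cuts at separate sites, remembering that each reports tension perpendicular to itself. Since cell size varies, use a fixed length, perhaps 50 microns, spanning several cells. Circular cuts reveal directionality in one shot, while single junction cuts suit questions about individual cells.

Where cells are very flat and overlap, nuclei can lie just beneath junctions, and hitting one may cause outward movement that mimics tension. This is uncertain in quail, so compare pilot cuts over and away from nuclei, taking a short stack before and after each. If they differ, choose sites clear of nuclei, shortening your standard cut if needed, and report any hits separately.

On spare embryos, find the lowest power that cuts without bubbles in each region. Record five frames beforehand, then two to five frames per second for thirty seconds. Measure opening speed over the first second or two using PIV or kymographs.

Start with eight to ten embryos per stage, a few widely spaced cuts each, varying the order and treating embryos as replicates. Recoil also depends on tissue stiffness and viscosity, so report it as a proxy for tension and compare relaxation times between regions. Run one pilot before ordering in bulk.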